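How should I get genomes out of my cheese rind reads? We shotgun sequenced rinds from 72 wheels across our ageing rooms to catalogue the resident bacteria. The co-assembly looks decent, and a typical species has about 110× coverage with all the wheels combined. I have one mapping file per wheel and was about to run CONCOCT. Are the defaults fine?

Best answer: You have only about 1.5× per wheel, so I would use a binner that models raw counts, such as MetaGen. CONCOCT adds pseudocounts, takes logarithms and fits Gaussians. This close to zero, noise and pseudocounts distort the profiles, whereas a multinomial mixture can profit from all those wheels.

1. For contigs over 1 kb, tabulate x_ij, the reads on contig i from wheel j.
2. Seed K clusters by hierarchically clustering the top 10–30% of contigs by read count, using cosine distance.
3. In log space, compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij, where π_k is genome k's weight and a_kj is its share of reads in wheel j.
4. Update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij. Normalize, iterate to convergence, and give each contig its likeliest cluster.
5. Pick K minimizing −2 log L + K(P+1) log N, for likelihood L, P wheels and N contigs.

Species that vary in proportion may merge. Experience differs between labs, so run both tools and compare single-copy gene completeness and contamination.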